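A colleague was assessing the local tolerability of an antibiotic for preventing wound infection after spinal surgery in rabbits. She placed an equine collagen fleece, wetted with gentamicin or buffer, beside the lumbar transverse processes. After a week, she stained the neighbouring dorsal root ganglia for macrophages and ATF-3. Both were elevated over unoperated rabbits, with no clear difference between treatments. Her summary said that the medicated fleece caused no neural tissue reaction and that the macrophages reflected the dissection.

The comparison shows no detectable added effect of gentamicin, but it cannot clear the fleece, which every operated rabbit received. Buffer-wetted collagen can recruit macrophages into nearby ganglia and nerves, probably without direct contact. Elevated ATF-3 does not assign those cells to the dissection, as an operation alone may give the same injury signal with a smaller macrophage response.

She should repeat the work with an additional arm that has the same dissection and is closed empty. Around day 7, she should count macrophages per area in both ganglion and nerve. Empty closure minus unoperated gives the contribution of dissection, buffer fleece minus empty closure gives that of the wetted material, and gentamicin fleece minus buffer fleece gives that of the antibiotic. Higher counts with the fleece despite similar ATF-3, best checked around day 1, would point to the implant.

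This concern rests on limited rat evidence with bovine collagen, so the new arm must establish whether it applies here. Any extra cells might be resorbing material harmlessly. For now, her summary should say that the effects of fleece and dissection remain unseparated.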